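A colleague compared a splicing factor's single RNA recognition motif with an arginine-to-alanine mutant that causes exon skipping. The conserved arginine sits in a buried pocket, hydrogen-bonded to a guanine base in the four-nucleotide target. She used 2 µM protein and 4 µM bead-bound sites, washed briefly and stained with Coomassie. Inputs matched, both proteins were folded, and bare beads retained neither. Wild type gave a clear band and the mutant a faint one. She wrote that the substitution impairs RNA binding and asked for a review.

A hasty review would wrongly call the faint band suspicious, on the grounds that one substitution should hardly show at micromolar concentrations. That expectation belongs to a long, high-affinity channel losing one peripheral backbone contact. There, the remaining contacts can keep dissociation slow and Kd well below the reagent concentrations, so the band may stay strong. Even then, results differ between labs, and the expectation needs checking by titration.

Her arginine is buried and reads a base in a site only four nucleotides long. Removing it takes away a central part of recognition, with little else to compensate. A large loss of binding is the ordinary prediction, and her gel agrees with it. Her controls already address unequal loading, misfolding and sticking to the beads.

The usual reading stands. She should divide each eluate signal by its input, express the mutant relative to wild type across replicates, and report impaired RNA binding under these conditions. If she also wants a numerical change in Kd, she can titrate both proteins against trace RNA in a gel shift.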